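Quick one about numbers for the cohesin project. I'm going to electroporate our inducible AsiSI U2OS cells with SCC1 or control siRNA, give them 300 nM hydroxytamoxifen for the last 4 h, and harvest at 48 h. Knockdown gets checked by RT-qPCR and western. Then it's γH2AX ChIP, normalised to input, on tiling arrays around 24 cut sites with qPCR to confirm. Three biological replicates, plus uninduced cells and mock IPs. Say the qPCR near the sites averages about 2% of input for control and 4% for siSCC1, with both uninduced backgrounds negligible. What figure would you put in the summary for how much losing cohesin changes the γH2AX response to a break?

Let's put 4% over 2%, which gives two, with no appreciable uninduced background to subtract. Then we can ask whether anything separates that ratio from the response we care about.

The main candidate is the number of breaks, because input counts copies of a locus whether or not they were cut. If roughly 10 to 30% of copies of a good site are broken at a given moment, we would need roughly 20 to 60% after knockdown to explain the whole difference. There is room for that, but both arms use the same cell line and the same four-hour induction, and efficiently cut sites are already largely in open, unmethylated chromatin. Cohesin loss could slow some repair or shift the cell cycle, but its repair role chiefly involves sister chromatids, while much of the repair here is end joining. A modest change in break load is plausible, and a doubling across the sites is less likely.

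Next we can ask whether the measurement runs out of range. Recoveries of 2% and 4% are ordinary for a histone ChIP and are well above your background. They don't prove that antibody is in excess, but limiting antibody or fully phosphorylated H2AX would tend to compress the difference, and we have no sign of either. Similarly, any SCC1 remaining at 48 hours means we are measuring depletion, which could understate the effect of complete loss.

We would put about twofold in the summary: "SCC1 depletion roughly doubled induced γH2AX ChIP signal near AsiSI sites, from 2% to 4% of input, after four hours of induction." The arrays will tell us whether that holds across the whole domain. If you want to quote it strictly per break, qPCR across a few cut sites in both arms would check the assumption of equal cutting.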